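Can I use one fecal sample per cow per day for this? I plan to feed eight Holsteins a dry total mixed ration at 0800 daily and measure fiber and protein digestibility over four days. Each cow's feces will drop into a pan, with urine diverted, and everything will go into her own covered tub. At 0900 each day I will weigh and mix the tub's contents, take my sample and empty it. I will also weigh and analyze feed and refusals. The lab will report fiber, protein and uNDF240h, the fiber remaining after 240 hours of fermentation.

Your 0900 sample comes from a mixed tub holding all 24 hours of feces, so you are doing a total collection, and one sample a day is fine.

The hour matters when people take a fresh grab from the cow. On a dry ration fed once each morning, fecal uNDF240h can cycle through the day, and grabs taken 0–4 hours after feeding can underestimate fiber and protein digestibility. Your tub already contains the highs and lows in the amounts the cow produced, so emptying it an hour after feeding introduces no such bias.

Mix thoroughly, determine dry matter, and multiply each day's fecal dry matter by its nutrient concentration to get output. Calculate intake as nutrient offered minus nutrient refused. Then, using each cow's four-day totals, digestibility (%) = 100 × (nutrient intake − fecal nutrient output) / nutrient intake. You do not need the marker for that calculation.

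Keep the tub change at the same time so that each collection spans a full day, and go ahead at 0900.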